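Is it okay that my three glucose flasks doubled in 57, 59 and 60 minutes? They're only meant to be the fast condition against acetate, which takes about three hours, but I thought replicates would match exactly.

Yes, that's very good agreement. Replicates almost never match exactly, because small differences in temperature, aeration and OD readings easily shift a doubling time by a few percent. Your three-minute spread is tiny beside the two-hour gap to acetate, so carry on with all three flasks.

- Report the doubling time as 58.7 ± 1.5 minutes (mean ± SD, n = 3), which is a growth rate of about 0.71 per hour against 0.23 on acetate.
- If you're harvesting cells, take both conditions at the same OD in exponential phase, typically an OD600 of 0.3 to 0.5.
- Start the acetate flasks from an acetate preculture, since switching straight from glucose can cause a long lag.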